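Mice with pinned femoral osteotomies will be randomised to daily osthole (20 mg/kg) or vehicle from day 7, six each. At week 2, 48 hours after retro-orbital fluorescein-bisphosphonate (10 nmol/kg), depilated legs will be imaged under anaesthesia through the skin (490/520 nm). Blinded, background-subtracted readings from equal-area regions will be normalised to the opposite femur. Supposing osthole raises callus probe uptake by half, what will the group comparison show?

The camera will record all green light leaving the leg, which includes both probe emission from bone and autofluorescence from the tissue above it. At 490/520 nm, the overlying tissue has a large advantage. Skin flavins and connective tissue fluoresce at the surface, while light travelling to and from the femur crosses roughly 2–3 mm of scattering, haem-containing skin and muscle.

Your dose is only about 0.25 nmol per mouse. If a few percent reaches the callus, that is several picomoles, or roughly 100–300 nM locally. With perhaps one to a few percent of the signal surviving the round trip, it would resemble a few nanomolar fluorescein at the surface, probably well below skin autofluorescence. These are rough estimates, but for a faithful comparison the probe would need to dominate the reading. If it supplied a tenth, a 50% increase in uptake would raise the total by only 5%.

Background subtraction and normalisation will not reliably recover this. The operated leg has its own scar, swelling, blood breakdown products and altered tissue depth, which neither a nearby region nor the opposite femur reproduces. Subtracting a large, imperfectly matched background also leaves a small, unstable denominator. With no probe at all, you could still see a difference between legs, and any effect of osthole on wound healing could shift it. Fluorescence from osthole itself is not a serious concern, since it is excited in the ultraviolet.

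The comparison will most likely show overlapping groups, with a treated-to-vehicle ratio near 1 instead of 1.5, even though uptake truly rose. That would not show that osthole is ineffective. Use a far-red or near-infrared bisphosphonate with pre-injection images, or keep fluorescein and measure it in dissected femurs or undecalcified sections. An operated mouse given no probe will show how much of the signal is tissue alone.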